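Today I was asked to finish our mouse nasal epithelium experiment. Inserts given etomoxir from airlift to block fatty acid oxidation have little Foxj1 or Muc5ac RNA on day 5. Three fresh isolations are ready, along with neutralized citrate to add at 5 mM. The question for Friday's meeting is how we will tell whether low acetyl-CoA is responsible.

I need citrate-only inserts scored before any metabolite assay. Even neutralized, 5 mM citrate or acetate can halt differentiation, possibly by feeding back on fat oxidation, so delivering acetyl-CoA might rescue nothing. If citrate suppresses my markers, I will lower the dose.

In other inserts, I will omit etomoxir and block SLC25A1 or ATP citrate lyase, asking whether cytosolic shortage reproduces the defect. Ciliation can drop, but reports conflict, so I must check ours. Normal cilia will count only once I have verified depletion and tried knockdown or BMS-303141.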